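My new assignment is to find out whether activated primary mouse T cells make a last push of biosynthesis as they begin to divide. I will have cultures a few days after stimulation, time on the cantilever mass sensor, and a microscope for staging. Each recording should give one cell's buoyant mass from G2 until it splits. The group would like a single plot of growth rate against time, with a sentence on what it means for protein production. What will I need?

The plot is easy, but the sentence needs more than the plot. I know that in ATCC L1210 lymphoblasts swelling contributes to faster mass gain around prophase, and that this extra gain can be removed with translation untouched. Whether swelling does the same in T cells is something I have to test.

First I will see whether there is anything to explain. From untreated traces sampled about once a minute, I will take each cell's highest early mitotic rate and its highest late G2 rate. A mean over all of mitosis could bury a rise under the metaphase slowdown. If the mitotic peak is no higher, I will say so and assay translation by itself.

If it is higher, the key experiment is to weigh cells with and without 10 µM EIPA, introduced 1–4 hours before mitosis and left in. I need volume or density readings to show that swelling was actually suppressed, and G2 slopes to show that ordinary growth was spared. I cannot use enlargement to spot mitotic entry when I am blocking it, so I will time entry with an independent marker.

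Both conditions also need a translation measurement, since higher translation in untreated cells alone would prove nothing about the source of the mass. I will pulse with O-propargyl-puromycin for 10 minutes and divide the prophase signal by the G2 signal. Prophase cells will be scarce, but I will score more cells instead of arresting them, because arrest lowers both readouts in L1210.

The group will get two plots, one for mass gain and one for translation. If the rise outlasts the swelling block, I will write that biosynthesis is the more plausible source. If EIPA lowers both the rise and translation, I will write that the source is unresolved. If it removes the rise alone, I will write that the rise is EIPA-sensitive and probably swelling-related, and take my sentence on protein production from the labelling.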